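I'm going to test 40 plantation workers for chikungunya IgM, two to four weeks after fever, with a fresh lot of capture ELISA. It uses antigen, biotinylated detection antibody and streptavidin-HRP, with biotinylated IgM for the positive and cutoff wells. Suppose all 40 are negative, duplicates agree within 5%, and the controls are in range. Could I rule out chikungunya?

Best answer: Look at how much of the assay those controls actually use. A check can vouch only for components it depends on, so anything it bypasses is free to fail unnoticed.

Yours come with biotin attached, and develop colour even with useless antigen or detection antibody. Every infected worker would then read negative, in beautifully matched duplicates, and you could dismiss a real outbreak.

On that evidence alone, you'd have 40 unverified results. To accept them, you need an independently confirmed chikungunya IgM serum reading positive in the same run. Include a weak but consistent one, plus a negative serum, and try the fresh lot on 8 to 10 known sera first. If you can't get such sera, use another validated assay or send the samples to a reference laboratory before excluding anything.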